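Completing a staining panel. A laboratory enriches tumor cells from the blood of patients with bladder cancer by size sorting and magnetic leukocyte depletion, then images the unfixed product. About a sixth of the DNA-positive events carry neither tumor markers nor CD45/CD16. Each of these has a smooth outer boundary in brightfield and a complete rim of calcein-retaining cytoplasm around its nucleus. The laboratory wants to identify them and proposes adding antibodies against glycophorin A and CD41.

The proposed antibodies are the right next step. Lineage panels fall short after this kind of enrichment when the unstained events are bare nuclei, which lack cell surface antigens and need a concanavalin A stain. Here, every event in question retains calcein in visible cytoplasm, so these are intact cells and the lectin is unnecessary.

Proceed with the panel. Score cells positive only for glycophorin A as erythroblasts, and those with continuous CD41 membrane staining alone and matching morphology as megakaryocytes. Leave the rest unclassified, since they may include marker-negative tumor cells.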